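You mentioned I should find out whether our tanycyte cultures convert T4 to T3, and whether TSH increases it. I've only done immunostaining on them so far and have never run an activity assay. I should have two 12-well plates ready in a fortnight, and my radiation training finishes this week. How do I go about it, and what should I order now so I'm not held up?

I'd measure D2, the enzyme converting T4 to T3, by radioiodide release from sonicates. Order outer-ring-labeled ¹²⁵I-T4 through your radiation officer now, as it's the likeliest delay, and arrange gamma counter access. You also need bovine TSH, forskolin, unlabeled T4, DTT, PTU, Sephadex LH-20, TCA, BSA, sodium selenite and stripped serum.

Give cultures hormone-depleted medium with 100 nM selenite for 48 hours. On each plate, treat four wells each with vehicle, 10 mIU/mL TSH or 10 µM forskolin for six hours. Sonicate in cold phosphate/EDTA buffer, pH 7, containing fresh DTT.

Purify the tracer on LH-20 that day. Incubate 20 to 50 µg protein with 100,000 cpm, 1 nM T4, 20 mM DTT and 1 mM PTU in 200 µL for two hours at 37°C. Precipitate with BSA and TCA, count the supernatant, subtract tissue-free blanks and normalize to protein and time. Include 100 nM T4 controls, which should suppress tracer deiodination if it's D2.

Practice first on brown fat from cold-exposed mice with an experienced colleague, keeping conversion below 20%. If your cultures read low, pool wells and incubate longer. To demonstrate T3 itself, or if the tracer is delayed, give intact cells T4 for 24 hours and send the medium for LC-MS/MS. Confirm any TSH effect in three independent preparations.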